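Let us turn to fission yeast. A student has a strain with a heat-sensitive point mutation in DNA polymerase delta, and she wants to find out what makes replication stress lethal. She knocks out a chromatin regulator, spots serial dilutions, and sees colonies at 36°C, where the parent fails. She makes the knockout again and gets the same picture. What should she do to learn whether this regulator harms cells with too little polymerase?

She should blot for the polymerase first. Warm the wild type, the parent and both scored knockouts until the parent's protein is depleted, then compare bands against a loading control. Why wasn't repeating the knockout enough? Because faulty replication can generate suppressors, and sickness selects them every time she builds the strain. Both isolates may have regained polymerase. If so, she reports that and withholds her pathway claim, leaving crosses and gene add-back to identify the cause. If the bands stay faint, her idea survives, though it still needs those genetic tests.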